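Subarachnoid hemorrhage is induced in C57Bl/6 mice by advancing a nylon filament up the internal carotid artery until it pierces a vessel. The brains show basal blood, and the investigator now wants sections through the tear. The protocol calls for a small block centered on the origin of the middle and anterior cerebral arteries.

**Will this block contain the tear?**

Often it will not. In C57Bl/6 mice, the filament usually appears to exit the proximal intracranial internal carotid, before the bifurcation.

**Why would it exit there?**

The artery bends sharply just inside the skull, and a stiff filament probably continues straight through the wall.

**What should be collected?**

Take the whole intracranial carotid, from flush with the carotid canal to beyond the bifurcation. Sites vary between animals and probably with strain or filament size. Evidence is limited, so check pilot cadavers with the filament left in place.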